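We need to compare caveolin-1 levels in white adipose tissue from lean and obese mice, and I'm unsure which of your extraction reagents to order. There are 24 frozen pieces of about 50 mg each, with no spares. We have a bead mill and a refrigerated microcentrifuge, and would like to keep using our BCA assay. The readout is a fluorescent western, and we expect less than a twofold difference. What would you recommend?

Choose an SDS-based lysis buffer without reducing agent, plus a protease inhibitor cocktail. I can't point to a particular catalogue item, but 2% SDS, 50 mM Tris pH 7.5, 150 mM NaCl and 1 mM EDTA is easy to match or make, and is BCA compatible. Caveolin-1 resists cold Triton and NP-40, and even RIPA can recover it incompletely, which matters for a difference under twofold.

Practice on unrelated mouse fat first, then process lean and obese samples in mixed batches:

- Bead mill each piece cold in 200 µl of the buffer with inhibitors but no SDS, using two or three 30 second bursts. This avoids foam.
- Add 50 µl of 10% SDS before any clearing spin, so caveolin isn't discarded with the fat or pellet. Mix for 15 minutes at room temperature, heat at 70°C for 10 minutes, and shear if viscous.
- Spin at 16,000 g for 10 minutes at about 20°C, since SDS precipitates in the cold.
- Draw the aqueous layer from beneath the fat with a gel-loading tip and spin it again, because residual lipid inflates BCA readings. Freeze aliquots, and keep the fat and pellets as insurance.
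- Run the BCA at about 1:5 with matching buffer in the standards, adding DTT only afterward.

Start with 2 to 5 µg per lane on a 12% gel, checking linearity with a dilution series of pooled lysate. Transfer to low-fluorescence PVDF, put the pool on every gel, and normalize to total protein, since actin and GAPDH can shift with obesity.

If you also need immunoprecipitation, use a Triton buffer with 60 mM octyl glucoside instead. If lanes still smear, clean up an aliquot by methanol and chloroform precipitation.

Record each tissue weight and protein yield. Obese fat has larger adipocytes and more immune cells, so caveolin-1 per microgram of protein need not reflect the amount per adipocyte.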